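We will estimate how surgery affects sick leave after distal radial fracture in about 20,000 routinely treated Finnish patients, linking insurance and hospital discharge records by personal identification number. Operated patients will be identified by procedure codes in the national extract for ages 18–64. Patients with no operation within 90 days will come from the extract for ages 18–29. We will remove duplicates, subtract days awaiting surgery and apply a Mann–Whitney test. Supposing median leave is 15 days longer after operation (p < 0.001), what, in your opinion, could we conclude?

I start with a day off work and follow it into the result. It is recorded only if someone claims benefit, so short absences within the waiting period, and many students' recoveries, may vanish. Linkage and duplicate removal should lose little. Subtracting days awaiting surgery discards real absence from the operated group alone, but that shrinks the gap, so it cannot explain the excess.

Next I follow the patients into their groups. An operated 55-year-old is counted, while a 55-year-old treated in a cast is left behind, because the comparison extract stops at 29. Could that produce 15 days? These fractures become much commoner in middle age, especially in women, so probably most operated patients have no counterpart of their age. Older workers generally return later, and against roughly six to ten weeks of leave, a two-week difference is plausible from age and occupation alone. Displaced fractures also preferentially reach surgery. Mann–Whitney carries all these differences into its small p-value.

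I could conclude only that operated patients aged 18–64 had longer recorded leave than unoperated patients aged 18–29, not that surgery adds 15 days. I would extract unoperated patients aged 18–64, or restrict both groups to 18–29, count leave from injury, and adjust for age, sex, occupation and available severity measures.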